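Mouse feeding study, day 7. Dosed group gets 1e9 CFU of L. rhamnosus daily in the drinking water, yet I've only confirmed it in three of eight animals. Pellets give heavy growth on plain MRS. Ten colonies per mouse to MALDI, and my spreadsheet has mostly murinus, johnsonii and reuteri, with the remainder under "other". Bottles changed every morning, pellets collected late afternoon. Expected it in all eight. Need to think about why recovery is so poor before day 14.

My best bet is that native lactobacilli are swamping my strain on plain MRS. At 5% of colonies, ten picks would miss it about 60% of the time.

- I'll test detection first, running L. rhamnosus qPCR on pellets, including undosed controls. Positives in the missing five would settle it.
- I'll also check "other" for casei or zeae calls, especially zeae at 1.7 to 2.0. If we're spotting directly with the stock Biotyper 3.1.66 library, those could be my strain misread as a close relative. I'll confirm by L. rhamnosus PCR before counting them.
- Timing may contribute, since mice drink mostly at night and transit takes hours. I'll collect early in the morning.
- The dose may be dying before they drink. I'll plate fresh and 24 hour water, weigh bottles and switch to evening changes.

Before day 14, I'll trial MRS with rhamnose replacing glucose, plus a pH indicator, on spiked control pellets. Vancomycin won't suppress murinus or reuteri.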